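**Interpreting a negative**

PCR on nasal swabs is intended to identify sheep carrying a respiratory mycoplasma. Something in the extract, possibly abundant background DNA, can inhibit amplification so strongly that a carrier tests negative until its sample is diluted. In general, a blank result means little unless the test can work amid everything else that the sample contains.

**Worked case**

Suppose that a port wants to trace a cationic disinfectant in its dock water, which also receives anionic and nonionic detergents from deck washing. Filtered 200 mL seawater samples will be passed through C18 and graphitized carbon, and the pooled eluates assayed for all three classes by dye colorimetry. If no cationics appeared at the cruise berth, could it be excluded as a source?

This test, too, would be working in a crowded extract. The disinfectant is the counterpart of the mycoplasma, and anionic detergent that of the inhibitor. Even one part anionic to five parts cationic lowers the reading substantially, and a fivefold excess can abolish it. The berth with the heaviest deck washing might thus be wrongly cleared. Hidden cationics could meanwhile inflate the nonionic result, a peculiarity of the cobalt thiocyanate assay.

Dilution cannot be relied on here, as it preserves the proportions of the surfactants. Instead, leave the eluates unpooled, so that most anionics stay in the C18 extract and away from the carbon's cationics. Dry each and redissolve it in a measured 4 mL of water. Assay both for all three classes, and only afterwards add the amounts and divide by the sample volume. Before interpreting any nondetect, spike a replicate of each extract with cationic standard. If little of the spike is recovered, the berth remains a possible source.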